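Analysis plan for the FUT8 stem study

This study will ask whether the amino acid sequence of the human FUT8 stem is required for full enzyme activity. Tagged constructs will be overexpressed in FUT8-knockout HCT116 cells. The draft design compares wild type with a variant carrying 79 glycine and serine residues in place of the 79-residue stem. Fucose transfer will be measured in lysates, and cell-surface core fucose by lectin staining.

The draft rests on one flexible linker of native residue count, a design that roughly halves FUT8 activity per amount of enzyme. Because a 44-residue linker retains full activity, that shortfall cannot be read as a need for the native sequence. We will therefore analyze a series of 79-residue, 44-residue and minimal linkers. The minimal linker, which nearly abolishes activity, will mark the short end.

Each of three independent transfections will include all variants, wild type and empty vector. The primary outcome will be background-subtracted lysate activity divided by the sum of intact and clipped enzyme, expressed as a fraction of wild type from the same transfection. Lectin staining will be secondary, since the matched linker's deficit is slight in cellular glycosylation.

We will report each length separately and will not average across replacements. Abundance will be reported as its own outcome, and normal activity will not be taken as evidence of normal stability or localization. The highest-performing replacement will decide the main question. If it reaches wild-type activity reproducibly, we will conclude that the native sequence is not required for activity under these conditions.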